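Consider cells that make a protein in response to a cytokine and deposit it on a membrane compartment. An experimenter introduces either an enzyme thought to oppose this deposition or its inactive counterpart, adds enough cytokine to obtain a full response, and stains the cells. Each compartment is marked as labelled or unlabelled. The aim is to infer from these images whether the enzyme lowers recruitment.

The telling detail is the full response. Let cytokine dose d produce an amount of target T(d), of which the enzyme can disable at most C. If loading is proportional to what remains, the fractional reduction is C/T(d), capped at one. An enzyme that disables half of a small pool therefore disables only half a percent of a pool a hundred times larger.

Scoring then discards more information. With detection threshold t, a compartment falling from 10t to 2t has lost four fifths of its protein but remains labelled.

It follows that T should be small and the readout continuous. Titrate cytokine in controls, then choose doses on the ascending curve, down to the weakest giving reliable signal. Keep the full dose as a reference. Identify compartments independently of the stain, measure unsaturated, background-subtracted intensities, and estimate R(d) = 1 − (active mean / inactive mean) per experiment, at matched target expression.

This capacity model is plausible but unproven. Check its prediction that R shrinks as d rises. If R stays near zero throughout, the negative is persuasive.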